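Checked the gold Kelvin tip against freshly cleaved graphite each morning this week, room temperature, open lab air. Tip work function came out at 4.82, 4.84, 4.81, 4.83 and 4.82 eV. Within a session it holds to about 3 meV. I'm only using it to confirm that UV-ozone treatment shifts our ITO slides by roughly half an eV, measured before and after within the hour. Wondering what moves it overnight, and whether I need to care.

You don't need to care for this measurement. Your five values span 30 meV, with a standard deviation of about 11 meV, which is good for open air. A constant tip offset cancels when you subtract before from after, so the relevant figure is your 3 meV stability within a session, less than 1% of the shift you expect. Even the whole week's spread would only be 6%.

The overnight movement is most likely adsorbed water following the room humidity, along with airborne organics settling on the gold. Some of it may not be the tip at all, since each graphite cleave is slightly different and the reading also depends a little on the time since cleaving and the tip spacing. If you're curious, jot down the humidity beside each morning's value, but I wouldn't clean or adjust a tip that is behaving this well.

The thing that can noticeably affect your result is the ITO itself. Its work function starts falling back after UV-ozone as the surface sits in air, so measure promptly and at a consistent delay, say five minutes after it leaves the cleaner. If the slides are going into devices, match that to your usual wait before depositing the next layer. Use the same spacing and a good ground contact to the coated face, and take two or three spots per slide.

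Keep the morning graphite check if you want absolute values, quoting those to about 0.1 eV because the assumed graphite value has its own uncertainty. For confirming a half eV increase, carry on as you are.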